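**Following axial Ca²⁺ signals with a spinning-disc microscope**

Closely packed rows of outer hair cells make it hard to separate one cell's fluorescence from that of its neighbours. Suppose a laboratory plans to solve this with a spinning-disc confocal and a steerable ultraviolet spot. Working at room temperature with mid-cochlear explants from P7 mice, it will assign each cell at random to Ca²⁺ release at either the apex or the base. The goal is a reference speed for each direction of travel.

The speed of an uncaged Ca²⁺ signal in these cells depends on how they are loaded. With NP-EGTA and Fluo-4 delivered in Cs⁺-based solution through a basal whole-cell pipette, apex-to-base spread is about three times slower than in intact cells loaded with AM esters. Patched cells also favour spread toward the apex while intact cells show little preference, though few cells underlie that directional comparison. Neither optical sectioning nor random assignment removes an influence shared by every patched cell. Reference speeds should therefore come from intact cells, which undergo no exchange with a pipette.

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO. Immediately before loading, dilute each to 20 µM in DMEM containing 250 µM sulfinpyrazone.
2. Keep the explants in this medium for 40 min at 37°C. Wash three times with L-15 and begin imaging at once, at 22–24°C.
3. Excite within the 470/40 nm band, for which a 488 nm laser is suitable, and collect through a 525/50 nm filter.
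4. Pass over swollen or blebbing cells. Record a baseline, then flash the assigned pole for 5–150 ms with a 355 nm spot about 5 µm across.
5. Convert each pixel to ΔF/F₀, where F₀ is its baseline fluorescence, and plot the values against axial position and time. The slope of distance against arrival time gives the speed.

Ester loading leaves intracellular concentrations unknown, and its large responses probably saturate the indicator, which could raise the apparent speed and mask asymmetry. Where traces plateau, reduce the flash until responses are clearly smaller, and present speed against amplitude if it changes.

For the spinning-disc study, load every explant by incubation, leave both groups unpatched, and calculate the two reference speeds from those cells.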